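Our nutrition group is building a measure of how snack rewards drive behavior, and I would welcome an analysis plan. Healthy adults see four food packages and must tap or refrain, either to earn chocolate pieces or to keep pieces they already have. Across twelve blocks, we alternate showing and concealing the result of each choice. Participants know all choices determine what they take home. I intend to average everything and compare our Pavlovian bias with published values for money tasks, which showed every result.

Use only your visible-result blocks for that comparison. Concealing results can raise measured bias, so a pooled average could make chocolate look more compelling than money merely because your procedure differs. Expect tapping to decline mainly for packages that threaten a loss. The bias might grow by something like 40%, even with slightly better overall accuracy. That expectation has a narrow basis and may not transfer to food, so test it as follows.

1. Work out each person's accuracy for every package in every block. Score bias as (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win), keeping visible and concealed blocks apart.

2. Fit a mixed model of accuracy ~ action × valence × block type × centered block number. Assign +0.5 to nogo, avoid and concealed, and −0.5 to the other levels. The action × valence × block type coefficient is the extra bias under concealment. Give it a participant random slope if the data support one.

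3. Examine the time trend. Whichever block type comes second benefits from more practice, and practice need not reduce bias.

4. Before interpreting anything, report how all four conditions change, plus overall accuracy and go minus nogo accuracy. Less tapping for loss packages harms go-to-avoid but helps nogo-to-avoid. Both changes raise the score, although only one is a deterioration.

5. Repeat the analysis as a logistic regression on single trials to learn whether the increase depends on using percentages. Also set each concealed block against adjacent visible ones, in case learning follows a curve.

6. Compare models that let the general tendency to tap, the Pavlovian weight or both differ between block types, and collect ratings of control after each block. Concealment may make people feel less in charge of their chocolate. It may instead make them wary of tapping while go-to-win remains near ceiling. The interaction cannot tell you which happened.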